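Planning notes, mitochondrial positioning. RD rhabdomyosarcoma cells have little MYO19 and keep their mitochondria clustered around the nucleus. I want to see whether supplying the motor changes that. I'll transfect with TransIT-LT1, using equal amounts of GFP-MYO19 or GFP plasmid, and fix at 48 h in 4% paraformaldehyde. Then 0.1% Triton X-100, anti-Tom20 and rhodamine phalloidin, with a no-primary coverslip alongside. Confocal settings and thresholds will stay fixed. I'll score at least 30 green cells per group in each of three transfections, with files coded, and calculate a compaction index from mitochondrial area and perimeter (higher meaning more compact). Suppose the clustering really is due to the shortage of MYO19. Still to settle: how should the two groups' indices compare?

MYO19 binds the mitochondrial outer membrane through its tail and uses its motor domain to move and anchor mitochondria on actin. If its shortage causes the clustering, restoring it should draw mitochondria out of the perinuclear mass. Separated mitochondria expose more perimeter for a given area, which lowers compaction.

The main question is whether the GFP fusion behaves like the native motor. A tag near the motor domain could alter its speed or force, but erasing the difference would require near-complete loss of function, and reversing it would require the fusion to interfere with positioning. N-terminal GFP is generally tolerated by unconventional myosins, and here it leaves the C-terminal mitochondrial targeting region free. With transient expression supplying far more motor than these cells normally have, even a somewhat slower fusion should work. The tag might therefore affect the size of the shift, but is unlikely to change its direction. Overlap of GFP with Tom20 will also confirm targeting.

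Equal plasmid masses will probably give fewer and dimmer green cells with the larger fusion construct. That matters little, because only green cells are scored and the index comes from the Tom20 channel, independently of GFP brightness.

The GFP-MYO19 cells should have a lower compaction index than the GFP controls, with mitochondria spread further toward the periphery while the controls remain clustered around the nucleus. The size of the drop cannot be predicted from these details, but the plan as written is suitable for measuring it.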